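When does a correction create an effect? In RNA sequencing, I read, counts are scaled on the assumption that every gene grows in proportion to total reads. Many don't, so scaling leaves trends with library size that can make unrelated genes look correlated.

Bacterial promoters are rated against a supposedly constant one, J23101. The regulator LuxR with its inducer can repress that standard, nobody knows how, so an identically treated reference inflates the rating. In both cases the yardstick behaves differently from what the arithmetic assumes.

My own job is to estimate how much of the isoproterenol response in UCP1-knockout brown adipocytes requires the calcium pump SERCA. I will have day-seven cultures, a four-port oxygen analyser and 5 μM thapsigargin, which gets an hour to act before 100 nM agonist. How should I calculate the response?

I must subtract some resting rate, and whatever moves that rate will enter my answer. Inhibitor-only wells are tempting, just as the matched promoter culture is. But where scaling assumes proportionality, subtracting those wells assumes that drug and agonist effects add. Here they needn't: thapsigargin can lift resting respiration and leave the peak unchanged, so I would manufacture inhibition.

I'll record oxygen consumption before the drug (B), after its hour (D) and at the agonist peak (P), alongside vehicle wells. From group means, the sensitive fraction is 1 − (P − B)drug/(P − B)vehicle. If P − D shrinks while P − B holds, I have not shown dependence.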